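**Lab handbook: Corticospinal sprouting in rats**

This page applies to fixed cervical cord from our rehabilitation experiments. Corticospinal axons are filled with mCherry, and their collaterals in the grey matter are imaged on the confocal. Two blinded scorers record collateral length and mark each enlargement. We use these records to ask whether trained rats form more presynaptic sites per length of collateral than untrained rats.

1. **Divide count N by length L and label it raw varicosity density.** Enlargements can lack synapses, and synapses can sit between enlargements. Agreement between scorers fixes neither problem.
2. **Do not treat size as proof.** Bigger swellings may be synaptic more often, but a cutoff cannot be trusted to isolate them.
3. **Examine a subset of the same collaterals from each group by volume electron microscopy.** Record p, the synaptic share of marked enlargements, and s, the share of all presynaptic sites detected optically, including shaft sites in the denominator. Published fractions are mixed, and the roles of pathway and method are unresolved, so we must check our own cord tissue.
4. **Calculate bouton density as p × N / (s × L).** Multiplying by p removes false counts, while dividing by s restores missed sites.
5. **Propagate uncertainty in p and s, and resample rats.** Both calibration and animal variation limit precision.
6. **Without calibration, give raw density and a sensitivity range with stated values of p and s.** The errors need not cancel or match between groups.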